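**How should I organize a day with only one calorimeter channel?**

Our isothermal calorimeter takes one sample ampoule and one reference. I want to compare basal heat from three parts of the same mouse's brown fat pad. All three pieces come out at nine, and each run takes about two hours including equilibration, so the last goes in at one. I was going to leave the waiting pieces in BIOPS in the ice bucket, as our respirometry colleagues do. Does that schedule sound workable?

**Best answer**

Put the waiting pieces straight into medium at 37 °C and keep them there until their turn. Use high-glucose DMEM supplemented with stabilized glutamine, HEPES and 1% bovine serum albumin. Mouse brown fat keeps approximately its fresh basal output this way for up to six hours, which covers your queue.

Under your plan, the first piece would be fresh and the others chilled. Hours in ice-cold BIOPS can remove around half the basal heat, and 45 minutes of equilibration in warm DMEM will not bring it back. You could mistake a place in the queue for an anatomical difference. Testing a leftover piece with isoproterenol would miss this, since chilled tissue still reaches its usual stimulated output. Your colleagues can keep their buffer for mitochondrial respirometry, which asks a different question.

Rotate the running order between mice, match total ampoule fills, and compare blank-corrected heat per gram over the same interval after sealing. Small losses during warm holding have not been excluded, so also run matched pieces from one region first and last.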